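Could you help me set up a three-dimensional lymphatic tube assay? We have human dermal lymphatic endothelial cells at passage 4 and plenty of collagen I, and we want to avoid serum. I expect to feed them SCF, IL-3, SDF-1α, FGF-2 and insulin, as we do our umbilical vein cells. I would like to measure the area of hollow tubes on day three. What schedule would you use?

Lymphatic cells fed only those five factors build mostly cords, which appear to fall apart, even though blood endothelial cells make lasting tubes on the same factors. To get branched networks with open lumens by day two or three, supply forskolin, IBMX, SB239063 and tubacin from the outset.

1. Prepare Medium 199 with insulin-containing Reduced Serum Supplement II, 50 ng/mL FGF-2, and 40 ng/mL each of SCF, IL-3 and SDF-1α.
2. Bring it to 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin. This is the step that makes the difference.
3. Mix the cells into 2.5 mg/mL collagen I at 2 million/mL, allow 30 minutes for polymerization, and feed at once.
4. Change the medium at 48 hours, retaining every factor and drug.
5. Fix at 72 hours. Verify lumens in confocal cross-sections of CD31-stained gels, and measure area at predetermined positions in others stained with toluidine blue.

Leave your umbilical vein cells on their present medium, and make the supplemented version your standard lymphatic feed.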